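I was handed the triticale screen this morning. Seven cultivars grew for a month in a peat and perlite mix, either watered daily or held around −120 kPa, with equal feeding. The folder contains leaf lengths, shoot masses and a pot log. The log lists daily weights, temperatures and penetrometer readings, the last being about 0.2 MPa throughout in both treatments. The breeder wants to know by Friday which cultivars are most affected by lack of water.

My first question is whether the dry plants also faced a harder medium. That happens readily in mineral soil, where even a loose loamy sand can climb to around 1 MPa with moderate drying. Since 0.75 MPa can shorten wheat leaves and reduce tillering with water freely available, such a screen can end up sorting cultivars by their response to impeded roots.

The log settles that. Resistance stayed near 0.2 MPa in wet and dry pots alike, so it was low and cannot explain a difference between treatments. I have no reason to set up an impedance experiment, and I can do the ordinary analysis.

I'll use the weights to confirm that the cultivars experienced similar drying, since big plants empty their pots faster. Then I'll calculate dry-to-watered ratios for leaf length and shoot mass, with confidence intervals, and test the cultivar-by-watering interaction on the log scale. If the differences hold, I'll tell the breeder that the cultivars with the lowest ratios are the most sensitive to this moderate water shortage as young plants.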